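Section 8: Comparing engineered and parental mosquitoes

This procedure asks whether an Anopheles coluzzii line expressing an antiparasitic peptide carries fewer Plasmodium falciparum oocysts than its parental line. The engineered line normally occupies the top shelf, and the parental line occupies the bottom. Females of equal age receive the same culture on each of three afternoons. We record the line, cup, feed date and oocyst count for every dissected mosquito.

Most people would synchronise the feeds and pick out engorged females. However, darkness around feeding raises prevalence and intensity even when timing and meal size agree. Shaded parental mosquitoes could make the engineered line look resistant.

1. Put both lines on both shelves, because line and location cannot otherwise be separated.
2. Keep all cups dark for three hours before the meal, under foil during it, and in identical opaque boxes for about 18 hours after it. Then return to 12:12 lighting. This is the essential step, and nobody yet knows which portion matters most.
3. Measure temperature and humidity in the boxes, since enclosure can alter both.
4. Include lit and dark parental cups in one incubator at each feed, because the evidence comes from a single laboratory.
5. Analyse prevalence as binomial and counts as negative binomial, with line and lighting fixed and feed and cup random, because cupmates share conditions.
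6. Report 100 × (1 − engineered/parental) for both outcomes using equally lit groups, since prevalence saturates in heavy infections.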